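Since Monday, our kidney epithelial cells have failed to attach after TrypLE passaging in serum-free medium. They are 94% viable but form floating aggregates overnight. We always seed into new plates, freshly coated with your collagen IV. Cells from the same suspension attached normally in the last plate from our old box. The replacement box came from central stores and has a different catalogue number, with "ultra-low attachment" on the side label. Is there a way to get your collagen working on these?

Not reliably, so I would replace the plates. Ultra-low attachment wells carry a hydrophilic, neutral layer designed to stop proteins from adsorbing, so the collagen IV comes off when you aspirate or rinse. More collagen or a longer incubation won't overcome that. Your 94% viability and normal attachment on the old plate show that the cells, TrypLE step and collagen are fine.

Ask stores for the catalogue number on the old box, or borrow any standard tissue-culture-treated plate, and coat it as usual. If you need a starting point, use 5 to 10 µg/cm² for one to two hours at 37°C, then rinse with PBS. Untreated polystyrene also adsorbs collagen and can serve as a stopgap, but check that it isn't labelled low-binding or cell-repellent. Precoated collagen IV plates are another option if you want to skip coating.

The floating cells are worth rescuing today, as survival falls with time in suspension. Collect them at about 200 g for five minutes, resuspend gently and seed onto the correct coated plates. Small aggregates often attach and spread without further treatment. For large ones, use TrypLE for three to five minutes, pipette gently, wash and recheck viability. Seed somewhat more densely than usual and leave them undisturbed overnight. You should see attachment within a few hours and spreading by morning. If little has attached by 48 hours, thaw a fresh vial. I would also use fresh cells for sensitive experiments, since several days as aggregates can change their phenotype.

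If these plates are all you have, keep any unpassaged cells in their current flasks, or lay collagen-coated sterile glass coverslips in the wells and seed onto those.

Do tell stores about the substitution so that it isn't repeated on your next order. The remaining plates are good for spheroid or organoid work, but mark the box clearly so nobody else picks them up for routine passaging.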